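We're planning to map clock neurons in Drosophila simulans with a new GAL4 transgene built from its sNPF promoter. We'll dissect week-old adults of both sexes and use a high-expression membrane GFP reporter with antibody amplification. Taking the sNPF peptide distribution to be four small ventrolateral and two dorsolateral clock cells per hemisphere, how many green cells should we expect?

Best answer: Most people would fret about reporter brightness, but you've already provided for that. I'd question predicting a proxy's reach from the distribution of the real molecule. A proxy can be right about the cells it marks and still omit most of the others. Soon after a mouse heart attack, a reporter for fibroblast activation misses most cells containing the activation protein, probably because it lags behind.

Your transgene might likewise omit peptide-containing cells, making this circuit look smaller than it is. Treat six as optimistic.

In D. melanogaster, limited counts for one sNPF-GAL4 line give about zero of either clock group per female hemisphere and under 0.5 of each in males, even with stained 40xUAS-mCD8::GFP. It probably captures only part of the gene's regulation. That is grounds for suspicion about your line, which needs its own numbers. Pilot each sex, find the clock cells with PDF and Timeless antibodies late in the night, and count how many contain GFP. Plan from that count, and change drivers if it is near zero.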